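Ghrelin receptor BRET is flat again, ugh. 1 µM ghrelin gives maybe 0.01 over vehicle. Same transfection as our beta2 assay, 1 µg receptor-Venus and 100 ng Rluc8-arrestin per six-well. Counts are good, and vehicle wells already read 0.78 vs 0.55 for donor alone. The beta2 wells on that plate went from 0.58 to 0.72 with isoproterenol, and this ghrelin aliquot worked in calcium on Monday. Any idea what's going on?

My best bet is that you have too much receptor, so arrestin is already recruited before you add ghrelin. The ghrelin receptor is very constitutively active, and your vehicle sits 0.23 above donor alone, compared with 0.03 for beta2. The beta2 response and calcium result largely clear the reagents and reader.

I'd consider these causes, in order:

1. Constitutive recruitment is using up the window. More receptor means more spontaneously active receptor, so with 1 µg of plasmid, much of your limited arrestin may already be engaged, and some receptor will be internalised. Try 1, 3, 10, 30, 100, 300 and 1,000 ng receptor with arrestin fixed at 100 ng, topping up with empty vector. Include the lowest amounts, because a narrow titration can sit entirely on the plateau. The best level depends on the receptor, but may be well below 1:1.

2. The baseline is bystander BRET from crowded or intracellular receptor. Lower expression helps here too. Look at the Venus under a microscope: a reticular pattern suggests ER retention, whereas puncta fit constitutive internalisation.

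3. The tagged receptor responds poorly. If Monday's calcium assay used untagged receptor, repeat it with the Venus fusion. If that fails, check the sequence and try a longer linker.

The quickest discriminator is an inverse agonist, such as PF-5190457 at 1 µM, at each receptor level. A falling baseline supports constitutive recruitment, and that fall should fade as the ghrelin response emerges at lower expression. Try both 30 to 60 minutes and overnight, since receptor takes time to return to the surface, and wash thoroughly before adding ghrelin. A baseline that won't move points towards the second cause.

On that plate, read vehicle and 1 µM ghrelin kinetically for 30 minutes at 37 °C, checking that donor counts stay similar across the titration. Choose the condition with the biggest reproducible agonist change, and keep high expression for any inverse agonist curves. Dilute ghrelin freshly in buffer with 0.1% BSA because it sticks to plastic, and keep serum out because its esterases remove the essential octanoyl group.

If the baseline drops but the response stays small, try cotransfecting GRK2. After that, I'd switch to receptor-Rluc8 with excess Venus-arrestin, or untagged receptor with Rluc8-arrestin and a plasma membrane acceptor, titrating receptor again. Expect a smaller window than beta2 to remain possible even after optimisation.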